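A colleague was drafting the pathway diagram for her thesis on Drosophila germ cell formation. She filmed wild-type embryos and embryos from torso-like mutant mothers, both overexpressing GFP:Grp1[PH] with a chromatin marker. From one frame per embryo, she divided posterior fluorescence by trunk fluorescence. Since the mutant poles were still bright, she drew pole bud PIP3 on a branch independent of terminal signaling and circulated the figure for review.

Normalizing the pole to the trunk is customary, but it cannot justify that branch. This overexpressed reporter can remain polar without Torso activation, conceivably because it binds other lipids once PIP3 is scarce. She should calculate membrane-to-cytoplasm ratios bud by bud, average them within embryos, and plot them against time from cycle 10 metaphase. Genotypes should be tested at metaphase itself, as slightly earlier frames can conceal a reduction. That timing is only thinly established, so the complete traces should accompany any redrawn diagram.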